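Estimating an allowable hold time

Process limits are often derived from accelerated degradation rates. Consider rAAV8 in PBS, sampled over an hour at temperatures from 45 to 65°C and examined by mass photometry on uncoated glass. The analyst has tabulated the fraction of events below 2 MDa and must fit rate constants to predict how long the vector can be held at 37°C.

Such events can come from fragments, released DNA or, apparently, intact capsids briefly touching the glass. Blanks lack this last contribution, and heating above about 60°C suppresses it by making VP1/VP2-containing capsids stick. Fitted rates may therefore describe adhesion. Before fitting, retain negative masses and evaluate unbinding/(binding + unbinding) in mirrored capsid windows. Distrust low-mass counts whose positive and negative spreads both follow this fraction. Base the hold time only on confirmed damage, using nuclease to identify DNA and sedimentation velocity to verify fragments.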